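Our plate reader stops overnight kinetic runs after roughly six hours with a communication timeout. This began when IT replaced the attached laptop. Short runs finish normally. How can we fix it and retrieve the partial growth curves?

The new laptop is most likely sleeping or powering down its USB connection. Before starting another run, copy the reader software's data, temporary and log folders, because recovery files can be overwritten.

Then work through these causes with IT:

- Power management is the first suspect. Set sleep and hibernation to Never on mains power, set lid closure to do nothing, and disable USB selective suspend. In Device Manager, untick "Allow the computer to turn off this device" for the USB hubs and any serial adapter. Ask IT to ensure that central policy won't undo this.
- Scheduled updates, scans or forced logoffs can interrupt acquisition. Ask for the laptop to be managed as an instrument computer, with maintenance at agreed times.
- A new dock, adapter or driver may be unreliable. Connect directly and install the manufacturer's recommended driver.
- Network storage can disconnect overnight, so save to a local folder outside OneDrive.

The quickest way to separate these is to compare the failure times with the System log in Windows Event Viewer. Failure after a fixed interval suggests a power or session timer, whereas failure at the same clock time suggests a scheduled job.

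For the partial curves, reopen each interrupted experiment and try exporting it, since many programs save completed cycles as they go. If it is empty, look for a recovery option, then search the autosave folder, AppData and ProgramData for files modified around the failure time. The vendor may be able to extract files that won't open. Ask whether your model buffers readings before switching it off. Recovered curves may still give lag times and growth rates if they cover enough exponential growth, but probably not final yields.

Test the fix with a full overnight run on a plate of water, with the screen locked and automatic saving after each cycle enabled if available. If it still fails, borrow the old laptop back and send the vendor the communication logs.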